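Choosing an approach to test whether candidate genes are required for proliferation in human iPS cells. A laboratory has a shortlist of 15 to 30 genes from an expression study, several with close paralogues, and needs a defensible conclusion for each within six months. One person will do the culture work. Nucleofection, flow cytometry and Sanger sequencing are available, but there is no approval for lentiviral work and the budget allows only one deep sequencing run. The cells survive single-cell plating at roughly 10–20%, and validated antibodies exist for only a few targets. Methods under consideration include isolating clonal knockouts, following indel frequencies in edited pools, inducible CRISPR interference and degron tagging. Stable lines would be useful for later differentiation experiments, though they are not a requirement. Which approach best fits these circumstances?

Following indel frequencies in edited pools fits best, because it needs no cloning, virus or antibodies.

Nucleofect Cas9 RNPs with ROCK inhibitor, using three separate guides per gene and two replicates, plus AAVS1 and POLR2A as neutral and essential controls. Aim for over 70% editing, sample on days 3, 7, 14 and 21, and deconvolve Sanger traces with ICE or TIDE. Call a gene required when frameshifts decline relative to in-frame and unedited alleles with at least two guides. Target close paralogues together before accepting a negative, and save the sequencing run for barcoded first and last timepoints.

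Inducible CRISPRi at AAVS1 suits the few hits going into differentiation. Degrons are better when timing matters, and clones for dispensable genes or secreted factors, which neighbours can supply in a pool. Failure to recover knockout clones leaves a gene undetermined, since poor editing or plating survival can give the same result as a true requirement.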